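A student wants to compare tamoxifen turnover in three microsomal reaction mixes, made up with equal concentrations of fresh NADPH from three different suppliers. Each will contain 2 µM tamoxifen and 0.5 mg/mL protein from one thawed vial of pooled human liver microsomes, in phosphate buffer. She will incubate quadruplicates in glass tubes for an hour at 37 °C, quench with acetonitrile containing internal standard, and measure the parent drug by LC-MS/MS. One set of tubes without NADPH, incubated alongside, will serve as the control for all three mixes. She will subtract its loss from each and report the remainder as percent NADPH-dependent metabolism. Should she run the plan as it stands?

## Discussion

The subtraction requires that loss unrelated to NADPH be the same in the control and all three mixes. Tamoxifen is lipophilic and can stick to surfaces and partition into microsomes, but every tube has the same glass, protein concentration, buffer and incubation time. Acetonitrile should recover most membrane-bound drug, and remaining losses should be shared. Tamoxifen is also light sensitive, but tubes incubated together should receive similar exposure.

A single control would be inadequate if the mixes contained different enzyme preparations or matrices. Here the microsomes come from one vial, and omitting NADPH from any of the three mixes produces the same mixture. Separate controls would simply be further replicates. Any error in the common control also cancels in the absolute differences between suppliers.

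Cytochromes P450 and flavin-containing monooxygenases both contribute to tamoxifen metabolism, and both require NADPH, so the proposed label fits. Over an hour, enzyme activity and cofactor may decline, which would matter for estimating an initial rate but does not invalidate percent loss at a stated time. Tamoxifen turnover is generally moderate, so complete depletion concealing differences is unlikely under these conditions. Any effect of impurities in a supplier's NADPH belongs to the comparison being made.

The design is very likely sound for its purpose. She should run it as it stands, with the one shared control set.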